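To rank fungicides, biochemists measure how strongly each blocks the respiratory enzyme succinate dehydrogenase. The customary assay supplies extra quinone, an electron carrier, to keep the reaction running. But quinone binds where many fungicides do, so it makes them look weaker than they are.

The enzyme Cas12a, which detects chosen DNA sequences, has a related difficulty. It finds its target more slowly amid unrelated DNA, probably because it lingers on partial matches. In both cases, an ingredient that nobody is measuring takes up the protein's time.

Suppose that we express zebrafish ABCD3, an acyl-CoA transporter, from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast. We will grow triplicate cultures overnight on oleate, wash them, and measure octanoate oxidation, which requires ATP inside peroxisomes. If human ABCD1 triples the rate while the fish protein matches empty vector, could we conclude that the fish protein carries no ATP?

Here too, the protein meets a second substance that it may bind, and time spent on that substance is lost to the one being measured. Yeast turns oleate into oleoyl-CoA, which corresponds to the quinone or the unrelated DNA, while ATP corresponds to the fungicide or the target. The error would be a false negative.

Oleate culture does mask human ABCD2 and ABCD3, even after washing, apparently through such competition. For the fish protein this is only a suspicion, but the control cannot dispel it, because ABCD1 prefers longer chains and works on oleate.

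No conclusion is justified until the test is repeated without added fatty acids. Grow the cells overnight at 28°C on 2% ethanol, omitting oleate and its ester Tween 80. They retain enough β-oxidation for the assay. Run oleate cultures alongside, and compare each with empty vector in the same medium. A gain on ethanol alone would point to masking, and should be confirmed with a peroxisomal ATP sensor.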